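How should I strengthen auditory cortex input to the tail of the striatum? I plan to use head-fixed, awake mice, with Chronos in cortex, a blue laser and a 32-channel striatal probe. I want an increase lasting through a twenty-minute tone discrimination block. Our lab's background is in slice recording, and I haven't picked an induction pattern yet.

Best answer: Whatever you pick from your lab's repertoire will be working outside the conditions that established it. Pulse timings are easy to copy, but their effect also depends on the system receiving them, so even a dependable recipe becomes a hypothesis.

The record in awake mice is mixed, and the differences are unexplained. Theta-burst with 100 Hz bursts can double thalamus-to-cingulate responses. From orbitofrontal cortex to dorsomedial striatum, however, theta-burst with 50 Hz bursts can do practically nothing, as can 5 Hz, while minutes of 60 Hz cause strong depression. Your pathway might resemble either, so you risk scoring behaviour in "potentiated" mice whose responses are unchanged or smaller.

Let a pilot make the choice. Try both theta-burst variants, checking that your cells follow the pulses, alongside time-matched mice that receive only test pulses. Start with 15 ms test pulses every five seconds, for 30 minutes before and after induction. Normalise amplitudes to baseline, average channels within each animal, and subtract the control change. Move on to tones only when a pattern gives an increase that lasts twenty minutes, with a confidence interval clear of zero.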